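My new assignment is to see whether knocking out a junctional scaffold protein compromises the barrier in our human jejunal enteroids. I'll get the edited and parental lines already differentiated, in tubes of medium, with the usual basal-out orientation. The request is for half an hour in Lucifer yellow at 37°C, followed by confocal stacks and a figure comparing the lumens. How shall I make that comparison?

A quick figure labeling bright lumens as leaky could make even the parental line look broken. Suspended enteroids like these collect Lucifer yellow and keep it behind closed junctions. What I should ask is whether the knockout can keep it too.

Other labs' results are mixed, so I'll check the parental line first. It gets 100 µM dye for the half hour, followed by three washes in dye-free medium with calcium. I mustn't skimp there, or dye from the bath could top up a draining lumen. I'll tally the bright fraction and track those lumens at 37°C, relative to their surroundings, at 30, 60 and 90 minutes after the dye goes in. A duplicate loaded tube gets 30 minutes of 2 mM EDTA.

Dark knockouts will be ambiguous, since they could have emptied during washing or never filled. If either line has many, I'll image a separate sample in dye before and after EDTA.

Provided the parental lumens stay lit until EDTA drains them, my figure will compare retention, with a legend saying that subtle defects could be missed.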